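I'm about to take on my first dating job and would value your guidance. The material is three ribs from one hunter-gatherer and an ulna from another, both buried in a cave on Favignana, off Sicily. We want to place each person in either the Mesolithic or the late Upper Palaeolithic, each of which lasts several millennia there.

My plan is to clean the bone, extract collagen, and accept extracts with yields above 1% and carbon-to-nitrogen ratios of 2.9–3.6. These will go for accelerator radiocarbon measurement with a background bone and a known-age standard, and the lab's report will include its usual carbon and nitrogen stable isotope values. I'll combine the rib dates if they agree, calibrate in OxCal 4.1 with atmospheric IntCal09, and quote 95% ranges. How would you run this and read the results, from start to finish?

My first thought with a coastal cave is seafood, since marine carbon makes collagen look too old against an atmospheric curve. The Mediterranean offset is roughly 400 years for wholly marine carbon, so a 20% contribution adds about 80 years and even 50% adds only about 200. Mediterranean hunter-gatherers generally relied mainly on land animals, and lower seas joined Favignana to Sicily for much of this time. Against periods lasting millennia, the offset matters only for a date very near the boundary, and your isotopes will flag a substantial marine diet.

I also wonder about degraded collagen or old conservation glue. One percent modern carbon makes a 10,000-year-old sample roughly 200 years too young. Your quality criteria and background bone make a period-sized error unlikely, though I would check the curation history and avoid coated areas.

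So I would run it as planned. Photograph the bones, take roughly 0.5–1 g of compact bone from each, abrade the surface, demineralize in dilute acid, remove humics with dilute alkali, reacidify, gelatinize, filter and freeze-dry, treating the controls alike. Apply your yield and C:N limits and confirm that the controls read correctly. Carbon isotope values around −19 to −20‰ indicate mainly terrestrial protein, while values around −17‰ or higher with raised nitrogen values justify a mixed marine calibration as a check. Combine the rib ages before calibration with R_Combine, requiring a test statistic below 5.99 for three dates, and calibrate the ulna separately. IntCal09 will serve for this distinction, although IntCal20 in current OxCal is preferable for publication. Report laboratory codes, raw ages, collagen data and 95% ranges. Compare the ranges with your stated local boundary, roughly 11,000–11,700 cal BP, assigning clearly older ones to the late Upper Palaeolithic and those in the following millennia to the Mesolithic, and calling any overlap transitional. I expect both people to be placed securely.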